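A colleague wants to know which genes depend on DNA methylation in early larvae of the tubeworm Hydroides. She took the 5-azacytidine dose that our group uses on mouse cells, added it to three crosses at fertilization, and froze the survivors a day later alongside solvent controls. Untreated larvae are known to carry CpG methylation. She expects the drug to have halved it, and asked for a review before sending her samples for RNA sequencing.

Hold the sequencing, because nothing yet shows that methylation fell. Cytidine analogs transfer unreliably even between annelids. In Owenia embryos, 5-azacytidine disrupts development without detectable demethylation, decitabine stops cleavage, and zebularine removes only a few percent.

She should first compare several inhibitors against matched solvent controls, including zebularine at 10, 25, 50 and 100 µM and GSK-3484862 near 5 µM. The latter removes most methylation from Nematostella embryos without visible harm, but still needs testing in annelids. She should score cleavage, gastrulation, survival and larval anatomy, counting disorganized embryos separately from small, patterned larvae.

Most importantly, she must measure methylation in at least three independent crosses by shallow enzymatic methyl sequencing with conversion controls. The right dose is the lowest that reproducibly demethylates while preserving gastrulation and the body plan, even if it comes nowhere near halving methylation.

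For 80% power, she then needs about 8(s/d)² + 2 crosses, where d is the mean control-minus-treated difference and s is the standard deviation of those differences. Attributing expression changes to demethylation will still require independent evidence.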